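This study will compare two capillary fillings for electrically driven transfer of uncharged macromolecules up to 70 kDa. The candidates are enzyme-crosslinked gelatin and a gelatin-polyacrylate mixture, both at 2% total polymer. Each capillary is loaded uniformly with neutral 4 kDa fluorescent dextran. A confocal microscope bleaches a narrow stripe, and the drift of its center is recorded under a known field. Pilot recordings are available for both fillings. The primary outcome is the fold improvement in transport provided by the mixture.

We will repeat the recordings with 10 and 70 kDa dextrans in at least three capillaries per filling, calculate mobility as stripe velocity divided by field, and report the improvement separately for each size. Hindrance need not cancel between dilute gels. Large tracers can lose about half their mobility in gelatin while gaining about half with polyacrylate, so the pilot could understate their improvement threefold. Because evidence across laboratories is mixed, we will test this directly, pooling sizes only if both fillings show the same large-to-small mobility ratio within error.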